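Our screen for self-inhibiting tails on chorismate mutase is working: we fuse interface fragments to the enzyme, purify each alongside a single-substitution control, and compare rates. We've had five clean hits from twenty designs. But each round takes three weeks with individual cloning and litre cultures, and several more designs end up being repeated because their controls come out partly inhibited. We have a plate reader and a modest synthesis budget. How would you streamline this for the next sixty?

I'd move everything into 96-well format and make two controls per design from the outset, since extra wells cost less than repeat rounds.

1. Build one Golden Gate vector carrying the His-tagged enzyme and linker. Insert short tails as annealed oligos and longer ones as synthetic fragments, then sequence one or two clones each.
2. Make the main control a scramble, keeping composition and linker but moving the contact residues out of register. Your single mutants probably still bind because the tether holds them at high concentration beside an intact interface. Put charged residues at two buried positions in the second control. If money is tight, screen the sixty first and order just scrambles for inhibited designs.
3. Grow 1 to 4 ml autoinduction cultures in deep-well blocks, purify on nickel magnetic beads, and use a desalting plate. Tens of micrograms should be ample.
4. Measure protein concentration, then follow chorismate loss at 274 nm in UV-transparent plates. Keep substrate at or below Km where signal allows, so competitive inhibition shows. Include the unfused and linker-only enzymes on every plate. Call a hit when the tail inhibits and its scramble matches the unfused enzyme. If a scramble inhibits but the linker doesn't, try another scramble.
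5. Reserve large cultures and gel filtration for hits, to exclude misfolding or aggregation.

Pilot this with your five hits and a few negatives. If the ranking holds, all sixty should fit into one round of two to three weeks. Also revisit the designs you were going to repeat, using scrambles, as a partly inhibited control may simply mean the tail binds especially well.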